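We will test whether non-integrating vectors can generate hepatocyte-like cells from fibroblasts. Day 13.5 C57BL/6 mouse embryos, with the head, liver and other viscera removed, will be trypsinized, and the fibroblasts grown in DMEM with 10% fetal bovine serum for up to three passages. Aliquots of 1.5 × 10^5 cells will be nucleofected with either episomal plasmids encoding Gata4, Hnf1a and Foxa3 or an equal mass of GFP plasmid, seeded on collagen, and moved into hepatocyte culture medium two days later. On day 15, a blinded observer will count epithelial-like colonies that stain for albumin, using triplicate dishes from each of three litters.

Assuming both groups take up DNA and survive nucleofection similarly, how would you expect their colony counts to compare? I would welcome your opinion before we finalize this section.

Your count responds to two things together, epithelial colony shape and albumin staining, so I would ask what could give both without conversion. The obvious candidate is fetal liver carried over from the dissection, since hepatoblasts at day 13.5 already make albumin and could grow on collagen in hepatocyte medium. However, the liver is conspicuous and readily removed at that age, and passaging in DMEM with serum favours fibroblasts. Skin epithelium is more likely to come along, but it does not make albumin.

Any surviving liver cells would also be divided between both arms. If the factors did nothing, you would see similar, probably near-zero, counts in the factor and GFP dishes. To create a false difference, contaminants would have to survive in all three preparations and form colonies only when given the factors. That is possible in principle, but an unlikely source of a consistent excess.

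The stain could also respond to bovine albumin taken up from serum or medium supplements, if your antibody cross-reacts. The GFP dishes would reveal general background, and an antibody specific for mouse albumin removes the concern. As for a real signal being hidden, plasmids are diluted as cells divide, and only some cells will express all three factors for long enough. That should limit the yield, but these factors are an established hepatic combination, and embryonic fibroblasts at early passage are relatively responsive.

I would expect clearly more albumin-positive epithelial colonies with Gata4, Hnf1a and Foxa3, as a rough estimate a few to a few tens per dish, against none or almost none with GFP. The comparison is sound as written, and I would finalize it. That result would support factor-dependent generation of hepatocyte-like colonies, with mature function and absence of integration to be established on any lines you later expand.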